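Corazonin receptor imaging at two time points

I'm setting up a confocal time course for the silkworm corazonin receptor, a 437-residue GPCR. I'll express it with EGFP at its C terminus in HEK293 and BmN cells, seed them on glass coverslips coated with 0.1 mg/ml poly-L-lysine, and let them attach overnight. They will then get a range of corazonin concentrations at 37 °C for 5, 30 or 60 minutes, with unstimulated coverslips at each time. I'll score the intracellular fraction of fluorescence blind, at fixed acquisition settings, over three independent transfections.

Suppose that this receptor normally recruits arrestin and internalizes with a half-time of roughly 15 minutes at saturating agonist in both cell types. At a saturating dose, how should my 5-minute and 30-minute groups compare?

I'll start with the kinetics. If uptake approaches its plateau roughly exponentially with a 15-minute half-time, it will be about 21% complete at 5 minutes and 75% complete at 30 minutes. That gap should be easy to see by confocal microscopy.

This assay was developed in mammalian cells, and it assumes that 37 °C is their normal temperature. That holds for HEK293, but BmN cells normally grow at about 27 °C. Could the warmth abolish the difference? It would have to stop endocytosis within the first few minutes. I would expect some heat stress and a shifted rate, particularly by 60 minutes, but arrestin and clathrin are already present, and a half-hour at 37 °C is unlikely to disable them in silkworm cells. The time-matched unstimulated coverslips will also reveal redistribution caused by heat alone.

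The method also relies on internalized receptor remaining fluorescent. EGFP dims in acid, but a C-terminal tag faces the cytosol in early endosomes. It is quenched mainly after sorting into the interior of late endosomes and lysosomes. Most of the internalized signal would have to vanish by 30 minutes to close the gap, which I think is unlikely.

So I expect clearly more intracellular fluorescence at 30 minutes than at 5 minutes in both lines. At 5 minutes the receptor should mostly outline the cell, with a few puncta, whereas at 30 minutes it should be prominent in vesicles, with a weaker rim. After subtracting the unstimulated intracellular fraction, the difference should be roughly three- to fourfold. If you want the BmN rate itself to be physiological, stimulate those cells at 27–28 °C, but I expect the same ordering.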